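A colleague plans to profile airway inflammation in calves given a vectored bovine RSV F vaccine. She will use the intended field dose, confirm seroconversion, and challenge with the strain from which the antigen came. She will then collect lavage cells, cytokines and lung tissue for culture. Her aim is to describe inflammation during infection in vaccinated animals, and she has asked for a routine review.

A full dose followed by a matched challenge is the customary design, but it may protect so well that she has no infected vaccinees to describe. In cotton rats given an A2-based Ad26 prefusion F vaccine, seropositive animals almost never have culturable lung virus after A2 challenge. Ten times the inoculum makes little difference to that and tends to increase alveolitis regardless of vaccination, which would muddy an inflammation study.

Those rats often do become infected when a dose at the edge of seroconversion is paired with RSV B Wash 18537. Neither the problem nor the solution can be taken for granted in calves, and the rodent doses and human strain should not be copied.

She should use one vaccine lot at a dose that seroconverts most but not all calves. She should randomize them to equal inocula of the matched strain or an established, antigenically different bovine challenge strain, with mock-vaccinated calves confirming that each infects. The main study should still cover several doses and score protected lungs.

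I recommend funding this pilot first. She should keep the matched strain if it often leaves culturable virus in seropositive calves, switch if only the alternative does, and set numbers from the observed fraction.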